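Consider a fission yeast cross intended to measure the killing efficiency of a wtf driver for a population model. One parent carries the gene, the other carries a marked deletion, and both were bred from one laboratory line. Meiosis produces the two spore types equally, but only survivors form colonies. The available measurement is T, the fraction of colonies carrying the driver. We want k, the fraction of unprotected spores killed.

Driver-bearing spores survive. If a fraction p of the others inherits a fully protective antidote, their survival is 1 − k(1 − p), giving T = 1/[2 − k(1 − p)].

The obvious estimate, k = 2 − 1/T, therefore requires p = 0. Common ancestry cannot guarantee this, because gene conversion during breeding can, at an unknown frequency, make a paralog protective. If both parents carry it, p = 1 and T = 1/2 regardless of k.

So first sequence the closest paralogs completely in both parents, prioritizing antidote-only genes. Delete any with suspicious driver-derived tracts from both, and compare crosses with and without them.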